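When does less signal not mean less activity? Yeast recycling of endoplasmic reticulum is often measured by cleavage of a fluorescent tag. The chemical DTT triggers recycling but probably hinders cleavage too, so a strong inducer can look weak.

In fly wings, excess growth signalling lowers two products used to track the gene regulator Yorkie, although its transcriptional activity doesn't detectably fall. Possibly a cell death response suppresses both. In each case, the treatment seems to reach something between the event and its readout.

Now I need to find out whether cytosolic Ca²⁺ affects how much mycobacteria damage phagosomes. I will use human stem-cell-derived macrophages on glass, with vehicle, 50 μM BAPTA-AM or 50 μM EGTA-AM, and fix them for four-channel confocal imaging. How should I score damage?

Any marker that the cell must recruit gives my treatment a second place to act. Recruitment would be my equivalent of tag cleavage, and blocking it would look like protection. Nor would agreement between galectin-8 and LC3 reassure me, since BAPTA-AM impairs both, much as both fly readouts drop together.

Which marker survives is something I have to know rather than deduce. Galectin-8 recruitment can require local Ca²⁺ leakage, and BAPTA-AM nearly abolishes it despite continuing damage, whereas galectin-3 still arrives. I'll count galectin-3 compartments, subtract each arm's uninfected value, and report galectin-8 separately. Because galectin-3 favours extensive lesions, I'll first pilot fixation times for a clear, unsaturated response.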